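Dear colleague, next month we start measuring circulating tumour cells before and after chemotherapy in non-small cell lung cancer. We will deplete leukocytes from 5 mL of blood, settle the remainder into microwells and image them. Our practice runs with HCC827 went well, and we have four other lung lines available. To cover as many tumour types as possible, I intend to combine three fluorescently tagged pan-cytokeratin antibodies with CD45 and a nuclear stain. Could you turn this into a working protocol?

I would change the cytokeratin detection to an indirect stain. Your patients' expression levels are unknown, and some lung tumours have very little of the protein. A pool of tagged antibodies offers breadth, but may reveal only about one weak cell in ten. Success with a well-stained line would not warn you, and a fall in expression could resemble a treatment response. A secondary antibody boosts the signal because several copies attach to every primary.

**Ordering.** Get unlabelled CK3-6H5, AE1 and AE3, all mouse IgG1, and Alexa Fluor 488 anti-mouse IgG1. For CD45, choose PE-labelled 5B1, which is IgG2a. Avoid the IgG1 clones HI30 and J33, and any secondary that binds all mouse IgG, as these choices would give leukocytes a false cytokeratin signal.

**Staining.** Once the cells are immobilised, fixed and permeabilised, keep them at room temperature. Dilute reagents in PBS supplemented with Fc block, 1% BSA and 0.05% Tween 20. Incubate with the primaries for 30 minutes, beginning at 5 µg/mL. After three washes, incubate for 20 minutes with the secondary at 10 µg/mL, CD45-PE at approximately 1:11 and DAPI at 0.5 µg/mL. Finish with three washes, then image and count nucleated, cytokeratin-positive cells that lack CD45.

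**Validation.** Screen your five lines and optimise concentrations, exposures and thresholds around the dimmest. Define background with unspiked donor cells and a preparation without cytokeratin primaries. For every line, run replicate spikes near 10, 100 and 1,000 cells, assess linearity, and report percentage recovery as 100 × detected / spiked. Investigate low values by counting before staining and comparing one-step and two-step stains on paired aliquots, which distinguishes lost cells from faint ones.

**Interpretation.** Allow for missing up to about half of weak cells even now, and all cells devoid of cytokeratin. That expectation comes from limited work with cultured cells, so establish your own recovery and apply it cautiously to patients.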